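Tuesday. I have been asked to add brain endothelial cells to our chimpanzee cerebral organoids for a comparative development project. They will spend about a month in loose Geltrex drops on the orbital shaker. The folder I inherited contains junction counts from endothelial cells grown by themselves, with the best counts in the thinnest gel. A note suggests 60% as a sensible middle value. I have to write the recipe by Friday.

What does this gel actually have to do? It must hold together through transfers and shaking, then give up its cells as it degrades and the tissue grows. The network I care about forms at the organoid surface and extends inward. Those junction counts never tested that delivery, so they cannot rule out a denser gel.

The middle value worries me because 60% drops already break easily, however well they branch. I will begin at 80%, mixing 20 µL of cold Geltrex with 50,000 cells in 5 µL for each organoid. I will not jump to 95%, where delivery is later and vessels tend to be sparse and discontinuous.

That starting point rests on limited human work, so I need a chimpanzee pilot. I will try 70%, 80% and 90%, all at 2,000 cells per µL, with our real transfers and shaker. I will count intact drops, follow their area, measure CD31 coverage, junctions and free ends, and section for ingrowth. I will go thinner only if 80% networks are inadequate and the thinner drops last.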